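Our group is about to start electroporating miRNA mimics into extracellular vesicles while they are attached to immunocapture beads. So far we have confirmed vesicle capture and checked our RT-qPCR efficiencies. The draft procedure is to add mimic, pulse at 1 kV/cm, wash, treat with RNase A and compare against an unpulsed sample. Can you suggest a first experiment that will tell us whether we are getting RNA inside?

As drafted, you could miss successful loading, because mimic sticks to immunocapture beads and partly survives even harsh cleanup. Prevent this by incubating the vesicle-coated beads with about 25 µg/mL poly(A) RNA for 5 minutes before introducing cargo.

With that background suppressed, compare 0, 1 and 3 kV/cm, expecting the strongest field to load most. These are starting values with limited support, so include an unblocked, unpulsed tube to see whether the carrier reduces retained mimic. Before concluding that RNA is inside, verify that nuclease removes it once detergent opens the vesicles.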